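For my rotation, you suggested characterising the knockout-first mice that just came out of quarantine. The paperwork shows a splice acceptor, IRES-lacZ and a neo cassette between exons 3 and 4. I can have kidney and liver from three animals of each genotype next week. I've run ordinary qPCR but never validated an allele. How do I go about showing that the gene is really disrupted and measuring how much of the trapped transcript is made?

Use RT-qPCR to measure how much normal transcript survives and how much trapped transcript is made, then confirm with a western. These alleles can leak by splicing around the cassette, so lacZ expression alone doesn't prove disruption. First check that kidney and liver express the gene, and re-genotype the animals for the wild-type allele, cassette and distal loxP site.

Snap-freeze several pieces of each tissue immediately, sampling the same region each time. Extract RNA from 20 to 30 mg, treat with DNase, and reverse transcribe 1 µg with random hexamers, including no-RT controls.

Order primers now for four products of 80 to 150 bp. Exon 3 to exon 4 measures normal splicing, exon 3 to the cassette just after its acceptor measures trapping, an upstream junction measures total transcript, and a downstream junction catches skipping or restarting beyond the cassette. Check for single products and 90 to 110% efficiency, run triplicates, and normalise to two stable references, such as Tbp and Ppia.

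Expect normal transcript at about half the wild-type level in heterozygotes and a few percent or less in homozygotes. Substantially more suggests a hypomorph. The fusion should be absent from wild types and roughly twice as abundant in homozygotes as in heterozygotes. Ct values aren't directly comparable between assays, so make standard curves from one synthetic fragment carrying both amplicons, or use digital PCR. Report trapped copies as a fraction of trapped plus normal, plotting each animal and tissue separately.

Also run endpoint RT-PCR from exon 3 to exon 5 or 6 in homozygotes and sequence any bands. The common En2 acceptor cassette can splice back out through a cryptic donor, leaving a 115-base insertion that qPCR may miss.

For the western, use an antibody recognising a region downstream of the trap. X-gal staining is a useful extra for seeing which cells express the gene. If staining is strong but your trapping assay finds little, amplify cDNA from exon 3 into the start of lacZ and sequence it, in case a cryptic acceptor farther into the cassette has removed your primer site. If the allele leaks and is a standard tm1a, cross to a germline Cre deleter to remove the critical exon, giving tm1b.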